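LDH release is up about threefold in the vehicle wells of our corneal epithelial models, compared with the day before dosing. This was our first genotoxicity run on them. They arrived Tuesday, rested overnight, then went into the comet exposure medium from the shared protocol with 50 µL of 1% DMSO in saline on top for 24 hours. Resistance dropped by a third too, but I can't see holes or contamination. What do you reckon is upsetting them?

My best bet is the 24 hours under saline. These tissues are grown with an air-exposed surface, and plain saline has no calcium, buffering or nutrients, so a day beneath it can loosen junctions and injure the surface cells without leaving holes. Try dosing in the supplier's medium or a buffered salt solution with calcium and magnesium, using the smallest volume that covers the surface, around 20 to 30 µL for a 0.6 cm² insert.

Next I'd suspect the comet exposure medium. Check whether the shared recipe contains repair inhibitors such as hydroxyurea, AraC or aphidicolin, or lacks the usual calcium and supplements. If so, use maintenance medium and restrict any inhibitor to the last few hours. Incomplete recovery from shipping comes third, and an extra day's rest with fresh medium should help if the supplier allows it. DMSO at 1% is usually tolerated.

Before using more tissues, check that the LDH samples are comparable. A 24-hour collection will contain more than an overnight one, and serum contributes its own LDH, so correct for time and volume and run a blank of each medium. The resistance drop suggests some real stress, although a medium change alone can shift it.

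To separate the causes, run five groups for 24 hours, ideally in triplicate. Keep four on maintenance medium, with nothing, saline, saline plus DMSO, or medium plus DMSO on top. Put the fifth on comet medium with nothing on top. Measure LDH and resistance before and after, using the same buffer and temperature. This tests the likely fix at the same time. If even the untouched tissues on maintenance medium deteriorate, send the supplier your readings and lot number.

Should every liquid overlay cause trouble, shorten topical exposure to about three hours, or dose basolaterally if the route isn't essential. Treat this run's comets as provisional, since stressed controls can raise background and hide a modest effect.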